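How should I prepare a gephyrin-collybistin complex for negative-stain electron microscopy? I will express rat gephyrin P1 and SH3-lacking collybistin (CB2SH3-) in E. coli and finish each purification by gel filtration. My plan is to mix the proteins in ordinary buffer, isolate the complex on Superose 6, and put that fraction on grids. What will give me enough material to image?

Best answer: People usually keep gephyrin's tidy trimer peak, but without lipid it gives no complex detectable by gel filtration. The higher oligomers, easily discarded as aggregate, do assemble, so collect them separately (apparent mass about 1.2 MDa). Incubate 1.5 nmol of each protein in 90 µL for 30 minutes on ice. Adding 1.5 nmol of Folch brain lipids in dodecyl maltoside (DDM), with 0.01% DDM in the running buffer, rescues trimers and gives the highest yield with oligomers. Use oligomers plus lipid, and image the void fraction once single-protein controls exclude aggregation.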